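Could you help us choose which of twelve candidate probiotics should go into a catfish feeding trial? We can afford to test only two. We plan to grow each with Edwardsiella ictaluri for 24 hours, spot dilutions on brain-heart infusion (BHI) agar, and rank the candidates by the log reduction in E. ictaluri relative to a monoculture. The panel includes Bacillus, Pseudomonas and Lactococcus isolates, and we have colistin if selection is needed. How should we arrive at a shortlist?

Put catalase in all your counting plates before you rank anything. On ordinary BHI agar, E. ictaluri may give patches instead of colonies, probably because isolated cells cannot cope with peroxide in the medium. Your Bacillus and Pseudomonas isolates are likely to make catalase, whereas Lactococcus generally does not. The former could rescue E. ictaluri on the plate and look like poorer inhibitors than they are, sending the wrong pair into the trial.

1. Autoclave BHI agar and let it reach 45–50 °C, so that it will not inactivate the enzyme.
2. Add fresh, filter-sterilized bovine liver catalase to 100 U/mL. Divide 100,000 by the powder's U/mg to get milligrams per litre. Swirl, pour promptly, and keep the plates cold and dark.
3. Spot a pure E. ictaluri dilution series on supplemented and plain agar, since the benefit is known from only one strain and the mechanism is untested. Look for distinct colonies declining about tenfold per step. If supplemented plates jump from patches to nothing, confirm that the enzyme bubbles in hydrogen peroxide and pour again.
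4. Plate each candidate alone to see whether you can distinguish it from E. ictaluri, which can look yellowish on this agar.
5. Use selection only for candidates that look alike or overgrow it. Colistin will not suppress all of these genera. Whatever agent you choose, include catalase and measure E. ictaluri recovery against nonselective catalase agar. Agreement between two unsupplemented media could mean that both fail.
6. Grow at least three cultures per candidate and three monocultures, and spot them on one agar batch.
7. Incubate at 30 °C, inspect the next morning and at 48 hours, and count separate colonies when numbers are steady.
8. Calculate CFU/mL as mean colonies per spot times the dilution factor, divided by spot volume in millilitres.

Subtract each candidate's mean log10 count from the monoculture mean. Shortlist the two largest reductions, and repeat the assay for candidates too close to separate.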